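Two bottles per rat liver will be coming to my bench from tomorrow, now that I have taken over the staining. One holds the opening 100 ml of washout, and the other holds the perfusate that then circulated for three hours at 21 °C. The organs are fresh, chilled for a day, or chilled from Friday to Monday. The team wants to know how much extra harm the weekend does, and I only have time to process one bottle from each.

I will take the three-hour bottle. The washout is tempting, but a badly injured liver gives up intact hepatocytes mostly later, so that bottle could make a weekend on ice appear gentler than a day. The circulated fluid gathers those late arrivals.

I will mix it, stain within an hour, and compare the groups by hepatocytes as a percentage of all whole nucleated cells. A larger percentage should mean more harm. Since this is only lightly validated, I will also ask for the AST values and see whether they agree.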